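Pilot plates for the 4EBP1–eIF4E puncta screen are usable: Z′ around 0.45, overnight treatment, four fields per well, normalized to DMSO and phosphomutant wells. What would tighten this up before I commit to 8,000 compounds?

Anchor the normalization to wild-type reporter cells treated with 250 nM Torin1. The phosphomutant is a separate population, so its Z′ may not reflect the window a compound can produce. If it is T37A/T46A/S65A/T70A, it can still gain puncta on mTORC1 inhibition in some systems, so test it with Torin1 before trusting it as a ceiling or counter-screen. Use at least 16 wells each of Torin1 and DMSO per 384-well plate.

A Z′ of 0.45 is already workable for imaging. Recalculate it from two, three and four fields, and image more if it is still climbing. Score the fraction of fluorescence in puncta within a fixed expression range.

Try a two to four hour treatment too, which reduces toxicity and expression artifacts, though puncta may not have peaked. Keep overnight if you want indirect inhibitors, but flag cell loss and rounding.

Before committing, run about 300 compounds on two separate days to check hit agreement and edge effects.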